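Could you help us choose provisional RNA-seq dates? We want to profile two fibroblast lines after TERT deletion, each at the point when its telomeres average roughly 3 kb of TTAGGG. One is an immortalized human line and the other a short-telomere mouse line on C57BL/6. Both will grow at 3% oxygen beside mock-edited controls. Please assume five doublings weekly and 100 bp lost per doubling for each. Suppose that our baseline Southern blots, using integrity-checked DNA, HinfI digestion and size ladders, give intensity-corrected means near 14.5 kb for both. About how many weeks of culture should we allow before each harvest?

Five doublings at 100 bp each remove 0.5 kb weekly, so going from 14.5 to 3 kb would take 23 weeks, provided the whole measured fragment is TTAGGG.

If I follow one chromosome end through the digest, HinfI leaves the repeats alone and cuts at the nearest site farther in. The fragment enters the gel still carrying whatever subtelomeric DNA lies between. Integrity checks address degradation, ladders calibrate size, and intensity correction removes the extra weight of long repeats, but none subtracts that attached DNA.

For human ends, an allowance of 2 to 4 kb is reasonable. That leaves 10.5 to 12.5 kb of repeats and 15 to 19 weeks of culture. I cannot carry that allowance over to the mouse. Its chromosome ends have different neighboring sequences, including repetitive DNA that can be poor in restriction sites, so identical smears could conceal substantially shorter repeat tracts. The familiar long telomeres of C57BL/6 offer no reassurance in a line chosen for short ones. If, for illustration, 8 kb were flanking DNA, the target would arrive in seven weeks. By week 23, those cells could have arrested or accumulated fusions, and the RNA would describe crisis or its survivors.

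Back in the flask, 3% oxygen limits the oxidative stress that particularly troubles mouse fibroblasts, and the mock-edited controls account for editing and time in culture. I see no reason to change either, or the assumed rates. Shortening begins once telomerase is lost, though, so recovery and clonal expansion count toward the total.

I would pencil in the human harvest at about 17 weeks after deletion and hold a movable mouse slot near week 8, the latter being only a cautious placeholder. Before editing, measure the repeat tracts directly in both baseline DNA samples by long-read telomere sequencing. Then fix each date at two weeks per kilobase above 3 kb: a 7 kb result means week 8, while 11.5 kb means week 17.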